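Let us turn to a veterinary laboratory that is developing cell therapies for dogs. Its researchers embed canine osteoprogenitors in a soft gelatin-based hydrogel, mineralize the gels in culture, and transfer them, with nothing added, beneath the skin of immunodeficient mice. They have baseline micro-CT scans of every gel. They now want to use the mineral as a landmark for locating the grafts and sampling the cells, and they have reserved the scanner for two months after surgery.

Mineral made in a dish does not necessarily maintain itself under the skin. Without an osteoinductive signal, a cell-laden hydrogel can show up on CT during weeks 1 to 3 and lose its mineral after about week 5. Waiting two months for a clearer landmark may leave these researchers with none, and a blank scan would not tell them whether the cells had survived.

They should scan at weeks 1, 2 and 3 and take their samples by week 3. If the landmark must last two months, they should add BMP-2 at implantation, recognizing that inducing bone also changes the graft they are studying.

Now, those dates come from scant evidence with human cells in GelMA, so canine cells need their own check. Scan a few implants weekly through week 5, holding the threshold constant and calibrating against a hydroxyapatite phantom. Multiply mineralized volume by mean density, and express the product as a fraction of each gel's starting value. Sample before that fraction drops substantially, and verify the mineral in sections.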